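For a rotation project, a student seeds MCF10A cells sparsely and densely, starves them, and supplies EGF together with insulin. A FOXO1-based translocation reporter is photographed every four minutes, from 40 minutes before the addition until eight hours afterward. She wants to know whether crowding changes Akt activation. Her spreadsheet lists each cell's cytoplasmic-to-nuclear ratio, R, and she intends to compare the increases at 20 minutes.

**1. What would the 20-minute comparison get wrong?**

It would credit Akt with the entire increase. During roughly the first hour, the stimulus also causes Akt-independent export, which survives baseline subtraction. A difference between densities could come from either source.

**2. How can she find out when R is trustworthy?**

At each density, she should run unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib at the lowest fully effective doses. Inhibited cells should show a passing rise followed by suppression. Using population median changes from baseline, she calculates f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). Scoring can begin once f stays near zero for both drugs at both densities. She needs this check because the timing may vary with conditions.

**3. What should she compare instead?**

She should compare per-cell medians over one validated window, perhaps 90-480 minutes, each minus its pre-stimulus median. Traces should end about 75 minutes before any mitotic drop. If values cluster at a ceiling, she needs weaker stimulation or longer imaging before concluding that crowding has no effect.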